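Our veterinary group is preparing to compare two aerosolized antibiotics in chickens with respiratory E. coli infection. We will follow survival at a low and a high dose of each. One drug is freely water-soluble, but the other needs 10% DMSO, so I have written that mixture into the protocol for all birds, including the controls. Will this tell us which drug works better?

A solvent's effect can vary with drug dose, so giving it to every bird need not cancel it. In mice, DMSO can apparently eliminate most of inhaled silver's high-dose benefit. Evidence is limited, so check your own system.

Keep the soluble antibiotic in water and run a concurrent infected sham for each vehicle. Add bridging groups receiving that antibiotic in DMSO at both doses, prioritizing the higher. Compare its survival gain over the matching sham between vehicles, using confidence intervals. If the gains differ, your comparison of the antibiotics describes formulations only.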